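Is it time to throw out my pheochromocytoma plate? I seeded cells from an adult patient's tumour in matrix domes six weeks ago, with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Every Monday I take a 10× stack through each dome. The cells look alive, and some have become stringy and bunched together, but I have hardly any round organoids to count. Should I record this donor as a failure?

Not yet. Have you looked at the plastic around the domes? These cultures can make their organoids out there, starting around week two, where your stacks would never catch them. The bunching could be the internal network contracting into a dense cluster, which can resemble a huge organoid but should not be counted as one. Also, reaching first passage can take five to nine weeks.

Run a 4× tile scan to the walls today, covering floor and dome depth, and keep doing it weekly. Pick one minimum size and count outside organoids, organoid-like things inside and dense clusters separately. Report organoids per viable cell seeded, with day and location. Next time, scan at seeding too, so you can rule out starting clumps.

Check for floaters before feeding, pipette by hand from a bare spot, and look through the old medium. When you harvest, save the medium and wash the floor before dissolving anything. Put clusters in another tube, then rescan.

There isn't much evidence behind this, and your donor may differ, but the scans will show you.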